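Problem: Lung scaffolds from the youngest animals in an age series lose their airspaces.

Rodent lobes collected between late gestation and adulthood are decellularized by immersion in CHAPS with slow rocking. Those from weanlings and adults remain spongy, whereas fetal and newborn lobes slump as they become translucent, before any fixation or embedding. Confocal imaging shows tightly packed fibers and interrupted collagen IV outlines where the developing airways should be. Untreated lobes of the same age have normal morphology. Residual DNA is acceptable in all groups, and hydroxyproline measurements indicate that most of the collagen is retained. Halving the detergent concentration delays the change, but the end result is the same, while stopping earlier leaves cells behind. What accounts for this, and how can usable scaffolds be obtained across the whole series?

The likeliest explanation is that the immature matrix cannot hold its shape without cells. Fetal and newborn lungs have sparse, lightly crosslinked collagen and immature elastin, so cells and luminal fluid provide much of their support. Collapse packs the fibers together without removing them, which explains the retained hydroxyproline. Weaker detergent merely postpones the loss of support.

Extraction or proteolysis of young basement membrane may contribute, since hydroxyproline says little about collagen IV. Rocking may also tear the weakened walls.

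The remedy is to stabilize the matrix before removing the cells:

- Crosslink fresh lobes for 5 minutes at room temperature in freshly made 5 mM EDC in 0.1 M MES, pH 4.7, then rinse well. This carbodiimide joins carboxyl groups to amines and is thought to stay outside intact cells, whereas aldehydes also fix cell contents. These conditions are for pancreas cleared with NaOH, so validate them for lung and CHAPS.
- Decellularize without rocking, allowing longer for diffusion, and exchange solutions without exposing the tissue to air. Vibratome slices of about 300 to 500 µm clear faster.
- Use CHAPS near neutral pH with protease inhibitors, and compare it with 0.1 to 0.5% Triton. Follow both with DNase.

Start with one newborn litter, comparing lobes with and without EDC, each static or rocked. Track their dimensions and image collagen IV and laminin in buffer. Open, continuous outlines with EDC point to a weak matrix, while rescue by static incubation alone implicates shear. Gaps that persist in open airways suggest chemical or enzymatic damage, which calls for gentler extraction. Recheck DNA and E-cadherin, because excess crosslinking could retain cell material. Stiffness and cell responses may also change.

If EDC is insufficient, also fill the airways through the trachea with 1 to 2% low-melting agarose at 37 °C, just to their natural volume, and let it set before adding detergent. Encase lobes too small to cannulate, although this supports the interior less well. For imaging alone, an acrylamide hydrogel gives stronger internal support. For reseeding, slices are more practical, but agarose obstructs the airspaces and melting it out may bring the collapse back.

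Apply the chosen treatment to every age, and compare airspace dimensions with similarly inflated native lobes, so that processing differences are not mistaken for development.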